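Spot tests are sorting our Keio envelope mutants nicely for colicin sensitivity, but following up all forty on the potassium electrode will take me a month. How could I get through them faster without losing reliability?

I'd run the efflux experiments in parallel and measure potassium in the supernatants by flame photometry or ICP-OES, keeping the electrode for six to eight representative or surprising mutants. That preserves your readout and should take about a week once set up.

Grow the strains to mid-log phase in small batches, wash at room temperature, and resuspend at matched density in potassium-free buffer with glucose. Use a colicin dose that gives a submaximal response in the parent, so partial resistance shows. Sample before addition and at about 2, 5 and 15 minutes, removing cells immediately through a 96-well filter plate. Express release as a fraction of total potassium from a boiled aliquot.

Give every mutant an untreated well, since envelope mutants may leak unaided, and put the parent and a resistant control on each plate. Choose a control that stays flat in efflux at your dose. For colicin N, use the transferase deletion waaF, since the precursor-supply mutant galU can respond almost like the parent, probably because some receptor remains. Run three independent cultures, after checking the method against the electrode with those two controls.

If you have no access to either instrument, read the same filtrates with your electrode, which is still quicker than recording full traces. Plate-reader growth across a colicin dilution series can help set priorities, but give all forty at least one efflux run, because mutants that look alike by growth can differ widely in efflux. I'd avoid ranking by membrane potential dyes, because envelope defects alter their uptake. Confirm the key hits by complementation.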